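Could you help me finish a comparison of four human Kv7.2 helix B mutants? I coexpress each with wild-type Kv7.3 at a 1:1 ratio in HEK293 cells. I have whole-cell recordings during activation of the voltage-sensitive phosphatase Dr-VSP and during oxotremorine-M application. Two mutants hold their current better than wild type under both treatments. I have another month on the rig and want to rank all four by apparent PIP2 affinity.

Spend that month finding out how much current extra PIP2 brings out. Your two resistant mutants may actually need more lipid, because slowed exchange could protect them during both treatments.

Transfect each heteromer, including wild type, with and without PIP5K to raise PIP2, leaving channel DNA unchanged. Measure pA/pF at a saturating voltage, around +40 mV, and compute F = mean density with kinase / mean density without. Rank by F, with larger values suggesting lower apparent affinity. Bootstrap the differences and tie any pairs you cannot resolve.

Check surface expression too. A mutant that reaches the membrane normally, starts with little current and catches up with wild type under PIP5K probably has an increased requirement, however slowly it decays. Set incompletely rescued mutants aside, as they may have other defects.

Report Dr-VSP decay and recovery half-times in their own columns as kinetic properties.

This mismatch has been documented only narrowly, and rescue mixes binding with gating. Test the pairs that matter most by titrating diC8-PIP2 onto excised patches.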